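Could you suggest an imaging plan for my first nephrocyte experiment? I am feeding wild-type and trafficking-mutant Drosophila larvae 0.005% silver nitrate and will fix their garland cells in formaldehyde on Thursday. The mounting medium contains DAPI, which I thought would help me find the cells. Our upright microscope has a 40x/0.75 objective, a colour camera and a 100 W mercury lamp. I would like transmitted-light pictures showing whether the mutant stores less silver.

Your plan needs a development step. The inclusions may start out pale yellow, hiding the difference between genotypes, but UV turns them permanently brown. Hunting for cells by DAPI would brown them unevenly, so control the dose as follows.

1. Warm up the mercury lamp. Photograph a spare silver-fed wild-type cluster before UV and after cumulative exposures of 5, 10, 20 and 40 seconds through the DAPI cube. Adopt the shortest time after which darkening stops. Ten seconds is a workable starting point, though it has not been optimised.
2. Fix the camera settings on a developed wild-type cluster.
3. Find each experimental cluster by transmitted light. Take any fluorescence pictures first, with equal exposures, because UV bleaches labels.
4. Give every cluster the chosen dose, even apparently blank ones, with identical objective, attenuation and field diaphragm. Do not let exposed fields overlap.
5. Close the shutter, photograph several brightfield planes and focus-stack them.
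6. Treat cells from larvae raised without silver identically. They should have no brown granules.

Compare visible granules, without assuming that darkness measures silver quantity.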